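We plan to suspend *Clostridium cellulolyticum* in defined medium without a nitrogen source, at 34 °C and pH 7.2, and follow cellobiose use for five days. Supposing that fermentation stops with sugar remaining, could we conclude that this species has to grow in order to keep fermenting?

Your treatment changes the diet along with the thing you want to study. Whenever that happens, deficiency can pass for a treatment effect. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on moist chow, so the apparent cost of separation may be malnutrition.

For you, lack of growth could be blamed for lack of nitrogen. The related *C. thermocellum* stalls after about a day without nitrogen, leaving half its cellobiose, possibly because ammonium activates glycolytic enzymes. Yet it keeps fermenting when sulfur shortage stops growth. In your species this is only a suspicion, so test a second means of arrest.

Borrow the *C. thermocellum* recipe as a start: retain nitrogen, omit sodium sulfate, replace other bulk sulfates with chlorides, and use 0.01 g/L cysteine. Wait for the OD to plateau, which takes about one doubling in that organism. Compare rates interval by interval, using moles of cellobiose consumed minus half the moles of glucose released. Continued fermentation at constant OD would show that growth isn't required.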